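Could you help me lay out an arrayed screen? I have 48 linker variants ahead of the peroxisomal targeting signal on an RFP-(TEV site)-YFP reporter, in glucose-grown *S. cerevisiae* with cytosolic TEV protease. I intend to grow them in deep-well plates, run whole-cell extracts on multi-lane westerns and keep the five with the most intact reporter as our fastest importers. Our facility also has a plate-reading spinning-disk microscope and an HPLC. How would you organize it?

Each lane pools reporter from the cytosol and the peroxisomes, so its bands record whether molecules were cut without recording where. Fast and slow tags can look equally cleaved this way while looking very different under a microscope. The equal cleavage has only been judged by eye, for a single reporter, and remains unexplained. Still, your design is the same, and you could discard your best linkers.

Make the spinning disk your screening instrument. RFP cut from its tag before import stays in the cytosol, and RFP that has entered stays inside whatever happens next.

1. Put the minimal PTS1 targeting signal and a known faster, enhanced version on every plate.
2. Pair the reporters with no protease and with protease driven by pREV1, pRPL18B and pTDH3. These give relative levels of about 1, 12 and 140.
3. Collect confocal images at fixed, unsaturated settings. Subtract background and divide peroxisomal RFP brightness by cytosolic RFP brightness.
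4. Sort the variants by that ratio, expecting the controls to lie about tenfold apart at the highest protease level. Leave it as a ratio, because a percentage imported would depend on the organelle volume you assumed.
5. Move the leading tags and controls onto VioE-YFP in protease-free cells with cytosolic VioA and VioB. Measure the green pigment prodeoxyviolacein by HPLC against matched, import-deficient *pex5Δ* strains. Better import gives less pigment. Drive VioE from pRPL18B, since at pTDH3 levels even the fast control only halves the pigment.
6. If you still want to screen on gels, first grow both controls at zero, intermediate and high protease. Divide each culture between imaging and a rapidly quenched, quantitative blot, and see whether the intact fraction follows peroxisomal RFP.

Unless it does, drop the westerns from the screen and pick your five from the RFP ratios, confirmed by pigment.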